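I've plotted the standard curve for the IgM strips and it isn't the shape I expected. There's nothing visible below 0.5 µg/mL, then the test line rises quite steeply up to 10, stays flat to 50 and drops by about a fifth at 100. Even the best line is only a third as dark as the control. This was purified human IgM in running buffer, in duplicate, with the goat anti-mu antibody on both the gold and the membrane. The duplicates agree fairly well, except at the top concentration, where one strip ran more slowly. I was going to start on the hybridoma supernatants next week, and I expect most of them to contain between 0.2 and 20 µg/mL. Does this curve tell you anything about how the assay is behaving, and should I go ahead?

Yes, go ahead, but run dilutions. This is a normal sandwich curve, with a useful range of about 0.5 to 10 µg/mL followed by saturation. The dip at 100 could be an early hook effect, though the slow strip makes it uncertain, and it is well above your expected range. A test line weaker than the control is no fault in itself.

First check the species. If your hybridomas are mouse or rat, an anti-human mu antibody may barely recognise their IgM, and you will need the matching antibody and standard.

Then repeat the curve in your culture medium, including its serum, with twofold steps from 0.1 to 20 µg/mL and a medium blank. Run each supernatant neat and at 1:10 in that medium, reading at a fixed time. Use whichever falls on the rising part, and dilute further if both look equally dark. Spin samples first, since debris and IgM aggregates can slow the flow.

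The real limitation is that you will miss producers between 0.2 and 0.5 µg/mL. If those matter, retest negatives after a few more days of growth or by ELISA. For more sensitivity, try running the sample first, followed by a wash and then the conjugate. This stops the gold from masking IgM before capture and should also reduce any hook. You could also vary the conjugate dose and antibody loading together, both down and up. Less can reduce masking, but some assays need more and a polyclonal may mask little, so check at 0.5 µg/mL against blanks.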